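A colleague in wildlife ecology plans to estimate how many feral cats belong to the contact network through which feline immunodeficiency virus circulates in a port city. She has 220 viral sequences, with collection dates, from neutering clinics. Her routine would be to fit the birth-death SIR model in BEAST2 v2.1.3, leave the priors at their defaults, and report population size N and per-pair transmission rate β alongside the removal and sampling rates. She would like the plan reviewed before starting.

Most people would begin by running several chains and accepting the estimates once they agree. That is too weak a test for N and β. When the data come from idealized simulated epidemics, this configuration converges on an N some five times too high and a β that is typically some ten times too low. A believable growth rate is no safeguard either, since early growth depends on βN and opposite errors partly cancel.

Those errors are known from simulated trees of roughly 100 to 1,000 tips, and they cannot serve as correction factors for cats. Results also vary from lab to lab. She should simulate several dated alignments that mimic her clinic data, with N and β of her choosing, then fit them with her own version and priors and see how close she gets.

The main revision is to estimate N and β by approximate Bayesian computation with a tree-shape kernel, which comes much closer to the truth on simulated data. She will need a rooted, time-scaled maximum-likelihood tree as her target, and bounded uniform priors on the parameters. For each proposal in a Markov chain, she should simulate ten trees and drop tips at random until each has 220. Every tree, the target included, is ladderized and has its branch lengths divided by their mean. The proposal's score is the average normalized subset-tree kernel between the simulated trees and the target, with decay 0.35 and branch-length tolerance 2. The chain favors higher scores and should run for about 10,000 steps while its acceptance tolerance, a separate setting, falls gradually from 0.02 to 0.01.

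This method is far slower per step and less accurate for removal and sampling, so her BEAST2 run should still supply those rates. I recommend proceeding on that basis, with N and β and their intervals drawn from the kernel analysis.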